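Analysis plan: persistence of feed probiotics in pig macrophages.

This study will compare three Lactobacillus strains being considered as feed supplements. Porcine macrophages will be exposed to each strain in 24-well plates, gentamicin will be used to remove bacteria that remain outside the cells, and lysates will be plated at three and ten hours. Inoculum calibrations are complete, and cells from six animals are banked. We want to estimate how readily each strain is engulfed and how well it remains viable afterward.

The conventional design leaves a little gentamicin in the wells until harvest. Macrophages take up that drug by pinocytosis, however, and hours of exposure can reduce intracellular counts even at a concentration that kills little in medium. Giving every strain the same dose does not balance the error, because susceptible strains lose more. Our primary analysis will therefore use wells incubated without antibiotics after a brief kill.

1. We will measure killing over time for each strain in the culture medium and select the lowest dose that kills all three completely in one to two hours.
2. Cells will receive about one bacterium each for one hour, followed by three washes and two hours at the selected dose.
3. Each well will be washed three times with 1 ml of warm drug-free medium. Baseline wells will be lysed and plated for colony-forming units (CFU).
4. Remaining wells will receive 500 µl of warm complete medium containing no gentamicin, penicillin, or streptomycin.
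5. Supernatants will be plated after washing, at six and eight hours, and immediately before harvest.
6. At ten hours, monolayers will be inspected, washed, lysed, and plated.

Percentage uptake will be 100 × baseline CFU / inoculum CFU. Survival will be final CFU / baseline CFU, with strains compared within each animal.

We will interpret survival as intracellular only where supernatant CFU, scaled to the whole well, remain small relative to lysate CFU. Substantial regrowth in the pilot will prompt better killing and washing, periodic medium replacement, or an earlier endpoint. Should continued antibiotic prove unavoidable, we will use the lowest effective dose and retain drug-free wells alongside. A difference that appears only with drug and tracks susceptibility will be reported as a probable artifact.

No safe maintenance dose or correction factor has been established. The effect's size is particularly uncertain for bacteria that remain in phagosomes, so the pilot will measure it in paired wells with and without continued gentamicin.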